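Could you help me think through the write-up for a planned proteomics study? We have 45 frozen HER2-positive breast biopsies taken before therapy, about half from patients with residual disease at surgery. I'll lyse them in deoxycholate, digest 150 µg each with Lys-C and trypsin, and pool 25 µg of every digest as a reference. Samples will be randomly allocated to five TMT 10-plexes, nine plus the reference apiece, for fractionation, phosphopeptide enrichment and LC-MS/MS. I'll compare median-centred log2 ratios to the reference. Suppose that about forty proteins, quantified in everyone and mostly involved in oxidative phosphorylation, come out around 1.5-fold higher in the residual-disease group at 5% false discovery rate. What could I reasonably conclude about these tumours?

You could reasonably conclude that tumours which went on to leave residual disease had, on average, a moderately higher relative abundance of oxidative phosphorylation proteins before treatment. That would be a credible association with incomplete response and a good basis for a mechanistic hypothesis.

Running five TMT sets separately does introduce technical differences, but these could only imitate your result if they lined up with outcome. Random allocation should put roughly four or five residual-disease samples in each set, so both groups share each set's quirks. Taking ratios to the same pooled digest cancels most of the variation in fractionation and instrument response, and median centring corrects unequal loading. What remains mainly adds noise, which tends to hide real differences. These proteins were also quantified in everyone, so missing values between sets cannot explain them. Batch effects are therefore no reason to discount the finding.

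The pattern itself is persuasive. At a 5% false discovery rate, you would expect roughly two of the forty to be false positives, which would leave the pathway-level finding intact. A 1.5-fold rise, about 0.58 on the log2 scale, is a meaningful shift across a coordinated system, and ratio compression in TMT means the true difference may be somewhat larger. Report each protein's effect size and confidence interval, and test pathway enrichment against the proteins you quantified.

Your measurement is protein abundance in whole biopsies, so it is consistent with greater mitochondrial content or oxidative capacity. Whether the tumours respire faster, or whether that causes resistance, would be a question for functional experiments.

For the write-up, I would use: "Pretreatment HER2-positive biopsies from patients with residual disease showed approximately 1.5-fold higher abundance of about forty proteins, predominantly involved in oxidative phosphorylation, identifying mitochondrial metabolism as a candidate correlate of treatment resistance."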